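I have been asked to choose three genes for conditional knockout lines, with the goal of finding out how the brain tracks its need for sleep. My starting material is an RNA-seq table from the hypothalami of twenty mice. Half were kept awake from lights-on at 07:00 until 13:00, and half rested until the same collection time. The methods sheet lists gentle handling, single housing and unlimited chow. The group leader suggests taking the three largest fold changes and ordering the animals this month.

This is an energy-sensing tissue, and I have no food records or body weights. Deprived mice can drop around 5% of their weight with chow available, so I could spend a year knocking out hunger genes. Feeding may stay level or more than double depending on the laboratory, and I cannot assume what happened here.

Before ordering, I will repeat the protocol, measuring spillage-corrected intake and comparing each animal's final weight with its mean at 13:00 on two baseline days.

Extra eating would mean repeating the expression work with matched intake or no food in either group. It would not rule out a deficit. Weight loss would take more than pair-feeding, so I would run fed sleepers, fed deprived mice and fasted sleepers, tuning the fast to the same loss and recording sleep. All would be sampled at 13:00 without refeeding.

I would then shortlist genes that separate deprivation from both sleeping groups, preferably ones that also respond when supplemental food keeps weight steady, against sleepers on that diet. These controls still need validation, but fold change alone cannot justify three mouse lines.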